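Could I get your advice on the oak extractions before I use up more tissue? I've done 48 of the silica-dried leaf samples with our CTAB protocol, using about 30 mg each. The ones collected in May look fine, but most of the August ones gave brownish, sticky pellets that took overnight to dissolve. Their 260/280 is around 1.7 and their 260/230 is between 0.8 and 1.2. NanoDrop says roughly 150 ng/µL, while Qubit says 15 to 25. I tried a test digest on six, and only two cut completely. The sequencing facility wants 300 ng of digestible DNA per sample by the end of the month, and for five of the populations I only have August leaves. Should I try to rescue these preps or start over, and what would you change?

I'd re-extract the August samples with a sorbitol prewash, keeping the current preps as backup. Brown, sticky pellets and low 260/230 point to the oxidised phenolics and polysaccharides of mature oak leaves, which inhibit enzymes and are hard to remove afterwards. Trust the Qubit, since contaminants and RNA inflate NanoDrop readings.

Drop to 15 to 20 mg of finely ground leaf, avoiding the midrib. Wash the powder in 1 mL of cold buffer containing 0.35 M sorbitol, 100 mM Tris pH 8, 5 mM EDTA, 1% PVP-40 and freshly added 1% mercaptoethanol, working in a hood. Spin at 5,000 g for five minutes, discard the liquid and repeat until it is no longer dark or viscous.

Lyse in 1 mL of 3% CTAB with 1.4 M NaCl, 2% PVP and 1% mercaptoethanol at 65 °C for 45 minutes. Include an RNase step and extract twice with chloroform and isoamyl alcohol. Add half a volume of 5 M NaCl to keep polysaccharides dissolved, then 0.7 volumes of room temperature isopropanol. Spin after ten minutes, since long, cold precipitations bring down more contaminants, and wash twice with 70% ethanol.

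Try this on six samples with tissue to spare. Alongside, dilute six existing preps and clean them with 1x SPRI beads or an inhibitor removal column. A 50 µL prep holds about 750 to 1,250 ng, so you can afford to lose half. Digest both sets with a May sample as a control. Aim for 260/230 above 1.8, but let the digest decide, and if the cleaned preps cut completely, rescue the rest.

If neither works, put the prewashed extracts through the cleanup too, or use a kit such as DNeasy Plant Pro. Once a method passes, do the five populations with only August leaves first, and send the facility a few early for checking.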